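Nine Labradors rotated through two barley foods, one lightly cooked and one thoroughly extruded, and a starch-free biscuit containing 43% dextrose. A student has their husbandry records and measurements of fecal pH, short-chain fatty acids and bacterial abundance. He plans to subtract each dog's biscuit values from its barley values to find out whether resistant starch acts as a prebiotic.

Check stool quality on the biscuit first. Unabsorbed sugar can hold water in the bowel, and diarrhea can bring higher pH, fewer fatty acids and different bacteria. Thus, barley minus biscuit equals the starch effect plus the effect of being free of diarrhea. One subtraction cannot separate two unknowns.

Subtracting one tolerated diet from another removes the second term. If the biscuit caused diarrhea, report that and compare the barley foods alone, noting that processing also differs. Little difference may remain. Findings vary between kennels, so let these dogs' records decide.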